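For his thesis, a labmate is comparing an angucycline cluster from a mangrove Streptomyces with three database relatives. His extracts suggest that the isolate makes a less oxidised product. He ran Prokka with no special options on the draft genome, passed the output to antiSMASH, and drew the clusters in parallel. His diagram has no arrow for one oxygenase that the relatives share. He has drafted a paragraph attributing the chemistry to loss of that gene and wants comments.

Most people would first double-check by resubmitting the same GenBank file with gene finding turned on. That tests nothing, because antiSMASH leaves the gene calls of annotated records alone. His file has already passed through Prokka's default rule of rejecting coding sequences that overlap RNA predictions. A single shaky tRNA, on either strand, could account for the missing arrow.

The essential revision is to go back to the contigs themselves:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir mangrove contigs.fasta`

Prodigal then works without that rule. He should put the three relatives' DNA through the same command, since deposited annotations may have similar holes, while holding on to their curated names and functions.

Next he should rebuild the comparison from protein similarity and gene order. His Prokka identifiers can be mapped back by location and strand, with a flag on anything called by just one route.

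For the oxygenase and every other apparent loss, he should query the assembly with a relative's protein in tblastn and view the stretch between the expected neighbours. Room for a gene with only a tRNA in it deserves suspicion. Prokka's log reports excluded coding sequences, and a run with `--cdsrnaolap` will show whether the gene comes back.

If two predictions compete, a full-length frame with close homologues at the same site favours the enzyme. The tRNA loses credibility if it sits antisense inside that frame, pairs poorly in its stems, and has more typical counterparts elsewhere in the genome.

Finally, each gene should be classed as present, present with an annotation conflict, disrupted, absent, or unresolved if the contig ends before its expected position.

The loss may prove real, as evidence for this artefact is limited and gives no rate. Equally, a recovered frame would neither demonstrate an active oxygenase nor disprove the tRNA. His paragraph should wait for these checks.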